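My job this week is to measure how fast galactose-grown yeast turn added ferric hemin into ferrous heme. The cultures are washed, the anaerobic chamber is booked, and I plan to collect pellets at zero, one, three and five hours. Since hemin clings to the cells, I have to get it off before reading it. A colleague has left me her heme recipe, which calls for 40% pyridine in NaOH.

Following her recipe unchanged would overstate what the yeast did. Pyridine that strong keeps the ferrous peak growing, probably by spilling reductants from the cells. The NaOH can stay, since 10–20% pyridine reads fairly steadily with it.

I only need a surface rinse, so each pellet gets 10% pyridine in 0.2 M NaOH for 1–2 minutes inside the chamber. I will spin straight away, move the supernatant to a clean tube, and only there raise pyridine to 20%. The evidence for these concentrations is thin, so I will rescan each sealed extract to check for drift.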